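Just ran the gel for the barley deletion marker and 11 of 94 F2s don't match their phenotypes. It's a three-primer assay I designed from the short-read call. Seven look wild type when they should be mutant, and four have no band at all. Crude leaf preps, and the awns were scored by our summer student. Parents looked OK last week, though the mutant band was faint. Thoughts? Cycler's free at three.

I suspect the weak mutant product is dropping out in crude preps. That would make homozygous mutants blank, but your seven have a wild-type band, suggesting misscoring, contamination or that primer pair amplifying a paralogue.

1. At three, rerun all 11 at 1:10 dilution with each primer pair separately, for 35 cycles. Include both parents, a parental mix and water.
2. Meanwhile, rescore the awns blind and check labels.
3. If mutant bands appear, double the mutant-specific primer in future. A wild-type band in the mutant parent, with clean water, calls for a redesign.

Re-extract any remaining mismatches. If true mutants still carry the wild-type allele, sequence both products, as the deletion may only be linked to the trait.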